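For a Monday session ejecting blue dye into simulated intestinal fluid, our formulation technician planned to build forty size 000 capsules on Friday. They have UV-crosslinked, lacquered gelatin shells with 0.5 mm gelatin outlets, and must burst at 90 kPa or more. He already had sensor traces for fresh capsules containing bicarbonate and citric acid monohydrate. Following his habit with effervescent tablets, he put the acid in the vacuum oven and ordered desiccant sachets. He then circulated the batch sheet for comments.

The oven step is likely to put these capsules below 90 kPa before storage even starts. A tablet gets abundant water when dropped in a glass, but a lacquered capsule relies partly on water held in the acid. Losing it slows pressurization. The wet outlet is thought to soften in the meantime, and something like 60% of the burst pressure can be lost.

The sheet should read as follows.

1. Take unheated monohydrate from the jar. Allow about 191 mg per capsule with 229 mg of bicarbonate.
2. Purge a glove box with nitrogen to 15–19% relative humidity. Blend, fill and secure the seams with UV-curing glue inside it.
3. Close the foil pouches before they leave the box, then heat-seal them.
4. Leave them in a room-temperature cupboard without sachets. Desiccant embrittles the shells, as does refrigeration.

Monday's capsules should take longer to fire but reach a similar pressure.

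Should the session require Friday's timing too, he can use acid given three nights under vacuum at 55 °C, still working in the box. He must then replace the lacquer alongside the powder with a more water-permeable polyurethane and, crucially, cover both outlet and body with an enteric polymer that dissolves above pH 5.5. Three dips at 7% in ethanol are needed. On Monday he would pressurize them for 30 minutes in simulated gastric fluid before transfer, staggering the starts so that none approaches an hour, when shells can split.

Neither route is established beyond small bench batches, so a rehearsal over an earlier weekend is worthwhile. He should record pressure over time for at least five capsules on Friday and five on Monday, together with box humidity, lag, slope and break location. Clumping and pinholes suggest that the fill reacted early, whereas a prolonged lag in an undamaged shell suggests too little water. Both sets must clear 90 kPa, however closely they agree.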